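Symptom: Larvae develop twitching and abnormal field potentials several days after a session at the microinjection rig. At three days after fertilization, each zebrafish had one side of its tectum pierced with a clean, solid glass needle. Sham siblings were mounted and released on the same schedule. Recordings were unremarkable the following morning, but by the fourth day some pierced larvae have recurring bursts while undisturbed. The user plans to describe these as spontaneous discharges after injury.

Assessment: The planned description is appropriate. A similar time course needs more caution after an injection of kainic acid, which leaves larvae so slowly that it may still be stimulating the brain when delayed bursts appear. In that case, spontaneity cannot be judged without head drug levels from the recording day. Here the needle was clean and solid, and it delivered no convulsant. A clearance curve would have nothing to track.

Action: Carry out the standard comparison with shams. Set amplitude and duration criteria before unblinding, discard signals caused by movement or an unstable electrode, and keep electrode placement consistent relative to the wound. Calculate the fraction of larvae with bursts, the burst rate per larva, and power from 1 to 60 Hz relative to shams of the same age. Film tails at high magnification in methylcellulose, since ordinary tracking can miss twitches, and analyze those films separately.

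Reporting: If the difference repeats across batches, describe spontaneous recurrent discharges after tectal injury, and state the days on which they were observed.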